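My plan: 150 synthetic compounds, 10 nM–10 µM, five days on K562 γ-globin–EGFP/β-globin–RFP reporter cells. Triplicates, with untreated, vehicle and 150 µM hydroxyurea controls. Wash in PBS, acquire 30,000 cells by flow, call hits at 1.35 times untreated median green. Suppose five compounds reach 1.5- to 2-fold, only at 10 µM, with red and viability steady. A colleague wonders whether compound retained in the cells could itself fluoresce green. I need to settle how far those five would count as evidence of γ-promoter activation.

The size of the starting signal matters here. K562 cells already drive the γ promoter strongly, so untreated reporter cells should be well above cellular autofluorescence. To produce a 1.5- to 2-fold rise, a compound would have to add half to all of that existing EGFP signal. It would need to absorb well at 488 nm, emit green and remain in the cells after the PBS wash, while flow measurement largely ignores anything free in solution. Most fluorescent drug-like molecules are excited in the ultraviolet or violet, so five bright, retained green emitters among 150 would be surprising unless they share a dye-like scaffold. Activity only at 10 µM fits fluorescence, but is also entirely ordinary for weak screening hits.

The solvent can alter K562 growth and differentiation, and may be most concentrated at the top dose. However, an effect of 50% or more would appear in the matched vehicle wells and across the other 145 compounds. Likewise, the medium and brief PBS wash are shared by all wells and would not single out five.

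Five days of slowed growth could also enlarge cells and let stable EGFP accumulate without reducing viability. That should tend to raise red fluorescence and scatter as well. Steady red argues against a general increase this large, although β-reporter expression is low in K562, so the scatter already recorded is useful supporting evidence.

The five would therefore count as credible primary hits, most likely reflecting modest, preferential activation of the γ reporter, and the plan can proceed as written. The colleague's question can be closed cheaply during follow-up by treating parental K562 with those five at 10 µM and comparing the absolute green increase, which will probably be negligible. A claim of endogenous γ-globin induction would then need γ-globin mRNA or fetal haemoglobin measurements.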